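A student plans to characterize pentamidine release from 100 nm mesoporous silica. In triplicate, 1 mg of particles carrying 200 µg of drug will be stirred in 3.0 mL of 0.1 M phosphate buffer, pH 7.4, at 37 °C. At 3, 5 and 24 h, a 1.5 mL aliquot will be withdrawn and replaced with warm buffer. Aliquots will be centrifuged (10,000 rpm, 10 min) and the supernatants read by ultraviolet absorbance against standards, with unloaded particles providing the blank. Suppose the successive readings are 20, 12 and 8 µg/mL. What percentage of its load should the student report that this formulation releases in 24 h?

The usual replacement correction adds the drug in the vessel to the dissolved drug already withdrawn: 8 × 3.0 + (20 + 12) × 1.5 = 72 µg, or 36%. That assumes all the particles stay in the vessel. However, stirred 100 nm silica remains suspended, and you centrifuge after withdrawal, so each aliquot also takes half the remaining particles. With only buffer going back, the second interval has half the original particles and the third has a quarter.

That loss is large enough to matter. By 3 h, 60 µg has dissolved, which is 30% of the load. Replacement lowers the concentration to 10 µg/mL, so reaching 12 means another 6 µg from particles that originally carried 100 µg, or 6%. The next replacement leaves 6 µg/mL, so reaching 8 means another 6 µg from particles that originally carried 50 µg, or 12%.

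Incomplete pelleting could bias the readings upward, but a typical microcentrifuge should bring down most of this silica, and the unloaded blank roughly covers residual scatter. It is unlikely to rival the loss of three quarters of the particles. Spinning should not strip drug from the pores either, and ten extra minutes of contact adds little to intervals lasting hours.

The student should report about 48% (30 + 6 + 12), stating that it is corrected for both dilution and particle removal. The 36% figure counts only the drug recovered in solution and understates the formulation's release. The correction assumes that release per particle is unaffected by the falling particle concentration, which may not hold if pentamidine readsorbs appreciably. For a direct measurement, resuspend each pellet in the replacement buffer and return it, or use a separate vessel for each time point.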